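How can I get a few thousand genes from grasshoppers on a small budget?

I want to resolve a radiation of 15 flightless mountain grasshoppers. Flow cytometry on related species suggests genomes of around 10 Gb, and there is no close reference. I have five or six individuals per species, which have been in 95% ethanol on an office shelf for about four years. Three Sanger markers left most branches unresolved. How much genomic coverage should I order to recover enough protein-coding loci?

The usual choice for shelf specimens is shotgun DNA sequencing, but at 10 Gb nearly all your reads will be noncoding, and introns will scatter each gene across contigs. Capture returns only what you bait. People accept these costs because they assume the RNA is gone, yet strong ethanol probably protects it by removing water, and an assembler can join broken pieces.

Spiders stored like your animals can give roughly 90% BUSCO recovery, possibly counting partial genes, and a few thousand shared single-copy orthologs. That is plausible but unconfirmed for grasshoppers, so take three or four, including your oldest, through this procedure first.

1. Set aside a voucher for each species. Blot another individual on filter paper and powder it whole over liquid nitrogen.
2. Isolate total RNA using 900 µl of TRIzol and 8 µl of glycogen carrier, scaling up for a grasshopper's bulk.
3. Run a Bioanalyzer Pico chip and pick the best size distributions. Many insects have naturally split 28S rRNA, so the integrity number can mislead.
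4. Make amplified cDNA with a low-input kit, followed by Nextera XT libraries.
5. Use a two-sided bead cleanup to retain 500–700 bp, and order 250 bp paired reads. Budget the equivalent of one HiSeq 2500 rapid lane per 16 libraries.
6. Assemble in rnaSPAdes, cluster with CD-HIT at 90% identity, and call coding regions on the longest transcripts. Discard food plant and microbial sequences.
7. Search insect OrthoDB groups with HaMStR at an E-value below 1e-20, and cross-check against OMA groups. Retain alignments of at least 200 amino acids with no more than 50% missing data.

Before scaling up, look at how many BUSCOs are complete, whether coverage piles up at 3′ ends, and whether gene recovery levels off in subsampled reads. Save DNA sequencing for species that keep failing.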